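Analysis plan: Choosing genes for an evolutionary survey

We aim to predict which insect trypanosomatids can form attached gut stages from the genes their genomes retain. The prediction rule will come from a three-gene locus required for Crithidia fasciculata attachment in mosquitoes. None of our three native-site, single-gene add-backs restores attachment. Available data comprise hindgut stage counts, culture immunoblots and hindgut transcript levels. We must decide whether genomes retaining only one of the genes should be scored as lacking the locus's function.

That rule requires evidence that each protein was present in mosquitoes, since constructs validated in culture can yield gut transcript without detectable protein. We will first immunostain hindgut cells beside wild type and a rescuing intact-locus line, using deletion cells for background and morphology for staging. A gene will be coded "insufficient alone" only if its protein matches the rescuing line in stage, location and level. Absent or unmeasured protein will be coded "unresolved," including in lines arrested before expression, where cause and consequence cannot be separated. Unresolved genes will not support predictions of lost function.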